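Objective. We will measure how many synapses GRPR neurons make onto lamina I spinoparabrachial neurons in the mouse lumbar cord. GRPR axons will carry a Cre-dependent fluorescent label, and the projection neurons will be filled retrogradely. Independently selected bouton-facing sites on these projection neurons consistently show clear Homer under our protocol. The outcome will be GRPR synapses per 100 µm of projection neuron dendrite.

Homer immunostaining will identify the synapses. Weak Homer labelling threatens counts when dorsal horn GRPR neurons receive the input. Here they supply the axons, and the marker lies in projection neurons that stain reliably, so no replacement is needed.

We will mark Homer puncta in filled dendrites with the axon channel hidden, then reveal it and score those facing GRPR-labelled glutamatergic boutons. For each mouse, we will divide that count by the dendritic length in micrometres and multiply by 100.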